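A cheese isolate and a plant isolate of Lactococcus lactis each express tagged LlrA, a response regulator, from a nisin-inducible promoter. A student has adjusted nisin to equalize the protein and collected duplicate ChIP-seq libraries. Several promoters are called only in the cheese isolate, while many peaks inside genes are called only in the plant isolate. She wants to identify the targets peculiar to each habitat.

Consider how a call is made. At low occupancy, a simple model gives a site's signal as T[af + b(1 − f)], where T is total LlrA, f is its phosphorylated fraction, and a and b describe binding by each form. A peak is called when this clears a threshold.

The student equalized T, but f can vary around fivefold. Lowering f weakens sites where a exceeds b and strengthens those where b exceeds a. Identical DNA could thus produce both of her exclusive lists, and counting peaks cannot rank activity.

To separate the terms, she should repeat replicated ChIP-seq in both isolates at low nisin and about four times more, confirming that T rises. For every condition, Phos-tag gels of chilled, unboiled extracts give f as shifted over total signal. Sites passing common cutoffs in both isolates, at whichever dose, are shared. She should then compare each site's enrichment with f, examining promoters separately from other peaks.

Whether induction recovers sites favored by low phosphorylation is untested, and labs' results disagree. She should check by profiling a kinase mutant of the more phosphorylated isolate.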